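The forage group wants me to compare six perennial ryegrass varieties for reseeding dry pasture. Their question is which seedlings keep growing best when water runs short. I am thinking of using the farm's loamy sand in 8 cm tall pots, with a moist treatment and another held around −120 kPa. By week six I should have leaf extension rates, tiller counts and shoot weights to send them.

What else will change when I cut the water? The soil may get much stronger. Even loosely filled pots of loamy sand can become about three times as hard to penetrate at this dryness. In young wheat, that sort of resistance restricts leaves and tillers with no shortage of water or nitrate. I can't assume ryegrass does the same, but a simple growth ranking might partly reward coping with hard ground. The size of that contribution is unresolved for wheat too.

My priority is therefore to measure the soil. I'll prepare extra pots with identical packing, let the grass dry half to the intended water content, and leave half moist. Then I'll take readings 50 mm down with a 2 mm, 30° cone penetrometer. Should both sets be similarly soft, I can do without hardening controls. Should the dry set be clearly harder, I have a possible second stress, with no proof that it slowed the grass. Wheat is already stunted at 0.75 MPa, which is only a rough guide here.

Either way, I'll apply fertiliser in equal doses and water by weight to stop vigorous varieties drying out first.

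If the group also cares about hard ground, I can adapt the wheat loading method. The varieties go into sand columns standing in nutrient solution, with 30 cm between surface and water table. At transplanting, each gets a 14 cm disc carrying either 17 kg or a foam dummy, for around 0.75 or 0.2 MPa. I'd set loaded-to-control ratios against dry-to-moist ratios one trait at a time. That wouldn't tell me what fraction of the pot effect is mechanical, and it is unproven as a way to pick better varieties.

Pinning down the cause would be a further job, and I'd start by trying to vary strength independently of matric potential. For now, I'll send both soil measurements and rank the six by sensitivity to soil drying.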